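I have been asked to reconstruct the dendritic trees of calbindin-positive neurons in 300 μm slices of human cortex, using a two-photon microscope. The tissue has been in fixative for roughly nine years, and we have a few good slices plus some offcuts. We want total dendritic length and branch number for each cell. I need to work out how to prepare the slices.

What catches my eye is 300 μm of tissue fixed for nine years. Even at 50 μm, some antibodies label long-fixed human brain only dimly or near the surface after one 72-hour incubation. The microscope cannot see an unlabeled dendrite, so a routine stain might give me falsely short trees.

Further rounds of fresh primary improve labeling in thinner sections without clearing or retrieval, and some calbindin antibodies are usable after two. In 100 μm sections, three primary rounds and two 2-hour secondary rounds label up to 100 μm deep, though a shorter schedule might do as well. My slices are three times that thick, so I have to find out on the offcuts.

I will take three neighboring pieces of full thickness and put them in PBS under a 30-watt ultraviolet lamp for 18–24 hours to lower autofluorescence. The antibody goes in at its ordinary dilution, 1:250 for ours, in PBS with 0.3% Triton X-100 and 2% horse serum at 4 °C. One piece gets 72 hours. Another gets three successive 72-hour rounds, with a new dose each time, which makes nine days. The last gets buffer alone. After washing, all get two 2-hour secondary rounds and a final wash.

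I will image near the surface and about 150 μm down, matching settings between pieces at each depth. Signal also falls with depth for optical reasons, so the useful comparison is between pieces at the same level. I am looking for continuous dendrites that separate more cleanly from background.

If repetition does nothing, I will try retrieval or another antibody. If it helps but leaves the core blank, I will move to serial 100 μm sections. I will order enough antibody for the pilot today and hold back the good slices until I can follow dendrites through the center of an offcut.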